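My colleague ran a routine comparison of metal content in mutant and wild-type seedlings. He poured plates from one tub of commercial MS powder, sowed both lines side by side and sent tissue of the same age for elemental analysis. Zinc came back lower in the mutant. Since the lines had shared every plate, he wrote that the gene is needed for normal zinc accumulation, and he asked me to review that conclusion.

Such readings can arise from a general defect or from a response to citrate, which standard MS lacks but a premix may carry at around 50 µM. Citrate can reduce seedling iron and shift zinc unequally between genotypes, so shared plates give no protection. He should prepare MS from individual salts, grow both lines with 0, 50 and 100 µM citrate at matched pH and age, and compare their zinc ratios. A gap that depends on citrate is a conditional phenotype. Evidence for this effect is limited, so his mutant needs its own test.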